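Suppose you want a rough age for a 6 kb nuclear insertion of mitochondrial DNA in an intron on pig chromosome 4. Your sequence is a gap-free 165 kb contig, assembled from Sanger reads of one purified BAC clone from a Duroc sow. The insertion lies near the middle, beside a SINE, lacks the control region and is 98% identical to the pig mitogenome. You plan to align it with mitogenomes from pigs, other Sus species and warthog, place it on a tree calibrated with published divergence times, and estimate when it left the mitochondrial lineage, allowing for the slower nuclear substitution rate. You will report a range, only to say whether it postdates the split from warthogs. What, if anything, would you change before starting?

The first thing to settle is whether this sequence is really nuclear. Mitochondrial DNA can contaminate a genomic assembly, but yours comes from one purified BAC, with long Sanger reads and roughly 80 kb of flanking sequence on either side. That leaves little opportunity for a false join. A cloning chimera is conceivable, but a diverged mitochondrial fragment sitting within an otherwise continuous intron is much more naturally explained as an insertion.

The neighbouring SINE does not trouble me either. Such elements are common in pig introns, and one is short enough for a Sanger read to span. Missing the control region is also harmless, since that is the part hardest to align and most prone to saturation.

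Next comes the amount of signal. A 2% difference across 6 kb gives you about 120 differing sites, far more than finished Sanger sequence should contain as errors. Pig and warthog mitogenomes should differ by several times that proportion, so I would expect the insertion to fall comfortably within Sus.

Could the slow nuclear rate make an old insertion look that young? An insertion predating the warthog split would still differ from modern pig by all the changes accumulated along the pig mitochondrial lineage since then, even if the nuclear copy had never mutated. That alone should exceed 2%. Your tree and rate allowance address this asymmetry anyway.

Hybridisation among Sus species and uncertain calibrations could shift the numerical age, but they are unlikely to move the branch across the warthog split. Strictly, you will date the separation from the sampled mitochondrial lineages, and the insertion itself could be younger. That would only strengthen a conclusion that it came after the split.

I would go ahead as planned, using the homologous 6 kb from each mitogenome and reporting a range that carries the calibration uncertainty. Nothing here calls for extra laboratory work. I am quite confident the analysis can answer your question, and I expect it to show that the insertion postdates the split from warthogs, with the absolute age remaining rough.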